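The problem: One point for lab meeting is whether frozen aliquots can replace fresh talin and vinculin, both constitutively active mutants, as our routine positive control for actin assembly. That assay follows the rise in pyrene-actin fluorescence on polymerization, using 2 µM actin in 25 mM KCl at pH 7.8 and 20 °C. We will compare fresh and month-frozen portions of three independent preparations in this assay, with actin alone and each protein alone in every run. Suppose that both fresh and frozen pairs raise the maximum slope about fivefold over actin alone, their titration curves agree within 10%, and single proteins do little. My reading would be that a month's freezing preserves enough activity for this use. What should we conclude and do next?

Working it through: The main way I can see this misleading us is saturation. If talin and vinculin were in excess, we could lose half the active protein and still get the same fivefold rise, because actin supply or mixing time would limit the slope. But you've titrated them. Losing half would shift the curve about twofold along the concentration axis, and agreement within 10% leaves no room for that.

Could freezing create aggregates that nucleate actin or scatter light, disguising a loss of real activity? Then I'd expect the frozen single proteins to do something, and they do little. An artefact would have to require both partners and happen to replace the lost activity across the titration in three independent preparations. That is too contrived to pursue.

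Then there's the actin itself. At 2 µM we're above the critical concentration, which I'd put at a few tenths of a micromolar to perhaps one in weak salt, so there is monomer available to polymerize. Spontaneous nucleation is slow in 25 mM KCl, giving stimulated assembly room to show. Stray seeds or a poor actin batch could change that background, but actin alone is in every run, and a fivefold signal is far larger than the disagreement between fresh and frozen.

Low salt and activating mutations would matter if we were claiming something about regulation in cells. Likewise, maximum slope doesn't cleanly separate nucleation from elongation. Neither affects a positive control, whose job is to give a dependable response in precisely the assay where you've tested it. Longer storage and repeated thawing are untested, but your reading doesn't claim them.

So I agree with you, and with good confidence. At lab meeting, show the overlaid titrations and say that a month's freezing preserves enough activity for the pair to serve as our positive control under these conditions. There's no further experiment to do first. Let's switch to aliquots frozen and thawed just as they were in the comparison, and use them over the month you've validated.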